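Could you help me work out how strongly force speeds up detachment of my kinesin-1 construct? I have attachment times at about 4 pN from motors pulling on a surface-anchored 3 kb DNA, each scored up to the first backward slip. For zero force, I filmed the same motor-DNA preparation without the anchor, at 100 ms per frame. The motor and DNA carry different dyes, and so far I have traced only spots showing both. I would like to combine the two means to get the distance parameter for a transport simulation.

Your two sets of times arise from different endings. Under tension, recoil exposes a detachment as a backward slip. Without the anchor, a run ends only when the motor diffuses away. Your DNA diffuses roughly ten times more slowly than the bare motor, giving it extra chances to rebind within a single frame. Although drag is negligible, your zero-force duration could be about 35-50% too long. Settle that reference first.

1. Return to the unanchored movies and trace the motors lacking DNA signal. Keep them separate from the colocalized runs. If DNA labeling is incomplete, record a motor-only sample too.

2. Fit both groups with the same minimum duration, and bootstrap R = τ_cargo/τ_bare. Make sure that bleaching, movie length and microtubule length would permit runs averaging twice the bare value.

3. Calculate p = 1 − 1/R, the probability that DNA converts an escape into unseen rebinding. This assumes brief gaps and an unchanged intrinsic detachment rate. A ratio of 1.5 needs a p of only one third. Merged runs remain exponential, so a clean fit does not rule them out.

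4. Confirm that velocities agree and that DNA alone does not stick to microtubules. The expected increase rests on thin evidence and rebinding is inferred, so test whether shorter DNA or higher salt reduces R.

5. Leave the loaded times unscaled. State your spatial detection limit, since smaller slips can still be missed.

6. Use the bare duration as your reference. If you assume a simple exponential force dependence, the distance parameter is δ = (kT/F) ln(τ_bare/τ_loaded), with kT about 4.1 pN·nm. A reference inflated by half would add about 0.4 nm to δ at 4 pN and make the zero-force detachment rate a third too low.

Report both unloaded durations, and carry the bootstrap uncertainty into your simulation.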